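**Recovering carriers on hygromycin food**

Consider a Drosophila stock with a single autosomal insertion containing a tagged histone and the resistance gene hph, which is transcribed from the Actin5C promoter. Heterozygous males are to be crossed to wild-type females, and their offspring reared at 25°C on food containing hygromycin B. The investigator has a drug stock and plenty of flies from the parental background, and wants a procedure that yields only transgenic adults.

Ordinary selection at constant temperature is appropriate. Heat shock becomes necessary when resistance depends on an Hsp70 promoter whose basal output is too low to protect carriers, as can happen with hph or at a weakly expressing site. Actin5C is constitutive, so heating should offer no benefit.

Rear the cross and non-carrier controls at 25°C across a dose series including vehicle. Choose the lowest concentration that eliminates non-carriers while sparing carriers. The cross should produce about half its vehicle yield, with every survivor positive by PCR.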